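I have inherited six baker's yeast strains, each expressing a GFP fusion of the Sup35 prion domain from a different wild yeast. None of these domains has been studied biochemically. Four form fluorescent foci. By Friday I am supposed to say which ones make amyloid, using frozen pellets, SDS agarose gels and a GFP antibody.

I need two lanes per strain. After adding SDS to 1%, I will leave half of each lysate on the bench and boil the other half, both for about seven minutes. A polymer smear in either lane will count as evidence of amyloid. Demanding collapse to monomer could discard the toughest candidates, since some amyloids partly withstand boiling and some enter the gel only afterward. Boiling everything would erase the heat-sensitive ones. Nobody knows how common the resistant kinds are, so every strain gets both treatments, beside a familiar prion that must collapse to verify my heating.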